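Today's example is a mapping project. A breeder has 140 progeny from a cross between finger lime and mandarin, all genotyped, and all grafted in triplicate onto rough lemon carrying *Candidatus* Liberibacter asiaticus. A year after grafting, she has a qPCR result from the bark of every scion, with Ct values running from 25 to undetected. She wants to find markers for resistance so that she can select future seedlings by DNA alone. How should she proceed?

Her markers can only be as good as her phenotype, so ask what that bark measures. Each scion shares its phloem with an infected rootstock, which probably keeps supplying bacteria, and qPCR counts them dead or alive. A scion can have positive bark right to the tip, occasionally as strong as sweet orange, while its leaves stay negative and its budwood infects nothing. If she maps bark Ct, she will score some resistant progeny as susceptible. Sampling higher or demanding a stronger signal will not rescue her.

She needs a new phenotype, with susceptible scions carried through every stage.

First, she confirms that each rootstock is infected. She can start with Ct up to 34 as positive, 34 to 36 as suspect, and above 36 as negative.

Second, and above all, she tests midribs and young flush separately from stems, repeatedly, ideally for two years.

Third, she grafts two 3–5 cm pieces of apical budwood onto healthy sweet orange, testing part of each piece. She tip-prunes the recipients at three months and tests their leaves at 12 and 24 months. A failed graft is missing data.

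Fourth, if practical, she roots cuttings and tests their leaves after ten months. She should take them early, because a declining rootstock can kill even a resistant scion.

Last, she cuts each scion to 5 cm above the union and tests the new leaves after 30 days, since regrowth draws bacteria upward.

Now she can score. Reproducible leaf infection, or transmission like that of the controls, means susceptible. Negative leaves, regrowth and recipients, alongside positive controls, mean apparently resistant, with any stem DNA noted. She maps those classes and leaves unresolved progeny unscored.

This approach rests on few genotypes and one rootstock, and it cannot exclude slight or transient infection. Her markers will still need checking in the field.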